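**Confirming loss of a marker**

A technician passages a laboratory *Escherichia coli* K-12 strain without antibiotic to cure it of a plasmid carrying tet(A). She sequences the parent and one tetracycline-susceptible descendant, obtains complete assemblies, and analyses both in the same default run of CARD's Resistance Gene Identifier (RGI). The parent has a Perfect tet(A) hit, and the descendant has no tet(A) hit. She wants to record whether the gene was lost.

Default RGI output can omit a real gene when a slightly different variant scores below CARD's bitscore cutoff. Where the variant is unknown, a negative therefore calls for reviewing Loose hits by identity and coverage and consulting a second tool. Here, however, the parent's copy is a Perfect hit, so the very allele in question is visible with these settings. Had the descendant retained it, it would have appeared too. The ordinary reading holds. She records tet(A) as not detected, notes the versions, and concludes that the marker was lost.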